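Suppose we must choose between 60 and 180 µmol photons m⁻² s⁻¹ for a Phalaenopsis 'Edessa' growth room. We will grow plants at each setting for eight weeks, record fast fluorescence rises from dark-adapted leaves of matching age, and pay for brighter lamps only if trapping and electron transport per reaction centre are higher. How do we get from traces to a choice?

Fluorescence rises as photosystem II centres close. Standard fluxes come from the early slope, assuming independent units. Excitation sharing, or connectivity, would flatten that slope and make them underestimates. Estimated connectivity is higher in low-light 'Edessa', and correcting for it can reverse trapping rankings and remove significant electron transport differences.

Let F50, F100 and F300 denote fluorescence at those microsecond times, FJ at 2 ms, and Fm the maximum. The fraction of the rise to J completed at 100 µs is

W = (F100 − F50)/(FJ − F50).

For independent units, the remaining fraction decays exponentially. Since 50–100 µs is one fifth of 50–300 µs, we expect

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

Sharing is modelled as W = WE/[1 + C × VJ × (1 − WE)], where VJ = (FJ − F50)/(Fm − F50). Rearranging gives

C = (WE − W)/[VJ × W × (1 − WE)].

Multiply each trace's fluxes per reaction centre by its own 1 + C. Leaf optics might also alter curvature, so these values aren't necessarily truer. Test both versions identically, flag disagreements as model-dependent, and buy brighter lamps only for an advantage that survives both.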